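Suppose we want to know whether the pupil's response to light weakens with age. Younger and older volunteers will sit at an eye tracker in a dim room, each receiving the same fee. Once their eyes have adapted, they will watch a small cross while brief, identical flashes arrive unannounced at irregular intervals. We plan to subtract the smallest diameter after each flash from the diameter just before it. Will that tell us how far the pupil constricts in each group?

Before answering, recall where a size measure does let us down. Adults in a Stroop task see a cue promising a large or small reward for good performance, and they know that the word will follow about two seconds later. Their pupils open faster for the large reward, yet size before the word, relative to size before the cue, shows nothing. There we fit a slope from −700 to +300 ms around the word. Size just after onset catches the effect too, provided the baseline immediately precedes the word, so rate need not be the special ingredient.

Now look at our volunteers. Their flashes come without warning. Nothing tells them when to get ready, and they have no response to prepare. We are asking about the extent of a reflex, and a change in diameter is exactly that quantity.

So remove trials spoiled by blinks, take the pre-flash mean minus the post-flash minimum, and average within each person. Report starting diameter as well, since older pupils tend to be smaller. We will compare constriction amplitudes as planned.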